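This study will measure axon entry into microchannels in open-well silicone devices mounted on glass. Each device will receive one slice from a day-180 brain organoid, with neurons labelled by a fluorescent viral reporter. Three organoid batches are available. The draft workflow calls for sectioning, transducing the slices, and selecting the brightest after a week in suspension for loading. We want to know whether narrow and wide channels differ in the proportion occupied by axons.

**Amendment to the workflow.** Slices will be loaded on the day they are cut. A device yields data only if its slice adheres to the glass floor, and a week in suspension can prevent this, however bright or healthy the tissue looks. We will accept central necrosis in the waiting organoids because the core generally drops out, leaving a rim capable of outgrowth.

**Preparation.**

1. Smaller organoids will be kept intact and transduced whole, starting 48 hours before sectioning.
2. Device glass will receive 0.1 mg/mL poly-D-lysine overnight and be rinsed and dried. On loading day it will be coated with Matrigel for one hour at 37°C and rinsed with saline, and the channels will be checked for blockage.
3. About five days before the first imaging, organoids will be set in 3% low-melt agarose and sectioned at 200 µm in ice-cold buffered saline.
4. After only 1–3 hours of incubator recovery, slices will be randomised to channel width, placed with a wide-bore tip and gently covered with medium. Cutting and loading times will be logged.
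5. Attachment will be scored at the day-two medium change, and sprouting around day four.

**Eligibility and outcome.** Any slice with a healthy rim qualifies, including those with central holes. Channel occupancy will be confirmed by axonal staining, since astrocytes also extend processes. Widths will be compared within organoids, with the organoid as the replicate and batch accounted for. Detached slices will be reported separately and will not count as zero occupancy.

**Deviations.** Detachment will prompt a review of the logged interval before any coating change. Support for this timing is observational and establishes no maximum delay. If loading must be postponed, we will first pilot immediate and postponed loading within one batch, retaining whole organoids as a reserve.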